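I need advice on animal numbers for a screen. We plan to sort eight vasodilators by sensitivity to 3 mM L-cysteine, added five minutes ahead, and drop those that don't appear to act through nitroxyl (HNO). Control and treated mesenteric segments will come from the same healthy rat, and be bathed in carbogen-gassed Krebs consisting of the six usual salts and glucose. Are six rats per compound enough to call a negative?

Variation between animals is the obvious concern, but pairing segments within each rat largely deals with it. What troubles me is that you will reject candidates when a blocker does nothing, with no known positive to show that it can do anything. If the conditions suppress the blocker's effect, replication only gives a more precise false negative.

Your bath lacks a metal chelator, and in such buffer cysteine can leave even Angeli's salt, a standard HNO donor, practically uninhibited in healthy rat mesenteric arteries. This is probably because copper turns HNO into nitric oxide, which still dilates. You could drop all eight compounds, however many rats you used.

Settle the numbers after a pilot. EDTA restores the inhibition, so include about 26 µM throughout and verify that cysteine now inhibits Angeli's salt. Use the scatter of the paired differences, and the smallest effect you care about, to size the screen, keeping Angeli's salt in it. Report changes in both pEC50 and maximal relaxation with confidence intervals. A fall in either keeps a compound as a possible HNO donor. Call a negative only when neither falls and the parallel Angeli's salt response is clearly inhibited.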